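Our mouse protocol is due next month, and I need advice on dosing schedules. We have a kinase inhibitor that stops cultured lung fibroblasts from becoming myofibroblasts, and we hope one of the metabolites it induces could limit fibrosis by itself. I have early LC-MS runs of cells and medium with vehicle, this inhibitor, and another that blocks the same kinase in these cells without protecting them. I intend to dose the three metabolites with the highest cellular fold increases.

Hold the schedules until you have reselected those three, or you may spend animals on bystanders. Favor metabolites that shift with the protective inhibitor while staying at vehicle levels with the other, regardless of magnitude or sign. One that declines in fibroblasts might be secreted and still protect when supplied. Look up each candidate's mass and retention time in the unfiltered medium runs, since diluted peaks often miss the table. A rise strengthens its case, while absence does not eliminate it. Plan mouse dosing only for molecules that then protect cultured fibroblasts.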